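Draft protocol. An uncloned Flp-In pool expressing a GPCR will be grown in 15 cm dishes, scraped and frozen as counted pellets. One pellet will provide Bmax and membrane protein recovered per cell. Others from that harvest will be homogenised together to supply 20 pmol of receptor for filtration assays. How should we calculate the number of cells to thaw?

Comments. This uses a bulk value as a per-cell yield, which is risky whenever individuals differ and their separate behaviour matters. A Flp-In pool may well mix negative cells with high expressers, so its mean can give a false picture of how many will respond.

These cells, however, all end up in one homogenate. Its receptor content is cell number times the mean, whatever the distribution, so the ordinary calculation is sufficient.

1. Divide 20,000 fmol by Bmax in fmol/mg to obtain the membrane protein required.
2. Divide that by the milligrams recovered per cell.
3. Round up to whole pellets, and prepare them just as you did the test pellet.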